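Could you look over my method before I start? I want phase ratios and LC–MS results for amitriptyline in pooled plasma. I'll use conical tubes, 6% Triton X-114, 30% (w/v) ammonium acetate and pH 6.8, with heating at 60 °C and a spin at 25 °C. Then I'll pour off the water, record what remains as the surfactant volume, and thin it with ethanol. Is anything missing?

You are removing one visible portion and assuming that you know what the rest is. A remainder includes everything you failed to remove, so it tends to exaggerate the thing you call it. Exercise physiologists run into this when they score retained water as drink minus urine: water lost in stool gets credited to the body, flattering a poorly absorbed drink.

You have some overlooked water too. At 20–30% ammonium acetate, your mixture separates into an aqueous top, a surfactant-rich middle and an aqueous bottom. Pouring leaves the last two together. The bottom layer would be added to your surfactant volume and omitted from your aqueous volume, raising the phase ratio on both counts. It would also dilute the drug and carry salt into the LC–MS.

So find the viscous band in a pilot tube first. For each sample, pour off the top layer and keep it, then slide a microsyringe to the tip of the cone and slowly remove the bottom layer. Measure all three volumes, and divide the surfactant volume by the sum of the two aqueous ones. Add the ethanol last.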